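Energy transfer between two dyes is meant to tell us how many molecules of a protein are open and how many are compact. With labelled EF-Tu, though, a freeze and thaw can unpredictably add a false population to the compact count. The reason is unknown, and the protein still gives perfectly plausible data.

I'd like you to set that beside a problem in virology. Membranes made from cells' uptake vesicles can stop supporting viral fusion if the vesicles have been frozen, possibly because they spread improperly. Virus still attaches, so one blames the virus. These cases may have no mechanism in common, but in each, a conventional temperature treatment changes something that a casual inspection misses.

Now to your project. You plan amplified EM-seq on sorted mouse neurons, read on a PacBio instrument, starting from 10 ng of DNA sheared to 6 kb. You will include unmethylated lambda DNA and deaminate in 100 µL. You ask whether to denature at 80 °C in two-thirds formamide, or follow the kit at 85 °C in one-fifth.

Your treatment is hot where theirs was cold, but you too need a fragile property to outlast it, and the mere presence of material won't tell you whether it has. A strand broken between its adapters is like the membrane that cannot fuse: it is still there, but cannot do its job. You would lose coverage and might fault the sorting. And since APOBEC needs single strands, you have no untreated option.

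I would take your first choice. On human cell-line DNA it produces more library and seemingly a more complex one, probably through better survival of long molecules. Elute in 6.6 µL after protection, add 13.4 µL formamide, hold at 80 °C for 10 minutes and chill promptly. Add the deamination reagents to that same tube, since APOBEC tolerates the solvent.

Your cells and instrument are different, so run one sample both ways first, with equal PCR cycles. Judge conversion by lambda, because neurons have real non-CpG methylation. If conversion holds, and the 80 °C half gives more library with fewer duplicates at equal depth, use it for the rest.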